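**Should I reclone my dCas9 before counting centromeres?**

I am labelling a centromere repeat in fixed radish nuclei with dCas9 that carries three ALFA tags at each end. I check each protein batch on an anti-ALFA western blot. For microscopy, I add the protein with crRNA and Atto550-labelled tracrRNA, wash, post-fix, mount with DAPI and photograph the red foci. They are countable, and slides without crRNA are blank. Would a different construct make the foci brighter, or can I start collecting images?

**Best answer**

Start collecting with the protein you have. Tag number matters when the image comes from an anti-ALFA minibody and a fluorescent secondary antibody. With that stain, six tags at each end give about twice the signal of three at each end, so recloning pays off.

Your foci, however, get their light from the Atto550 on the tracrRNA. The tags serve only your western blot, and adding more would put no extra dye on the DNA. Keep the exposure constant, retain your control without crRNA, and count the red foci as usual.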